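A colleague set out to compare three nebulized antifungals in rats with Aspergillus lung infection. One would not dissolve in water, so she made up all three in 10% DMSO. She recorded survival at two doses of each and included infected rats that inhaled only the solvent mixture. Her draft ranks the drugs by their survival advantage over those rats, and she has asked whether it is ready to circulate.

The draft currently ranks three DMSO formulations. Extending that ranking to the drugs assumes that the solvent affects every drug and dose alike, which a solvent-only group cannot establish. In mouse bacterial pneumonia, DMSO appears able to abolish much of the high-dose benefit of soluble silver compounds and invert their dose response. That evidence is slim and may not extend to antifungals or rats, so she needs her own check.

She should retest the two soluble drugs in sterile water and give the third in the least DMSO that dissolves its top dose. Each vehicle needs a simultaneous infected sham. Extra arms receiving the soluble drugs in that DMSO vehicle will bridge the two sets, preferably at both doses and certainly at the higher.

For each dose, she should report (treated − sham survival in DMSO) − (treated − sham survival in water), with its confidence interval, and then test dose by vehicle in a survival model. A single ranking is defensible if the intervals exclude a meaningful difference. Otherwise, she should rank within each vehicle.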